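On a treadmill, the divergence between initially similar strides levels off within one stride for vertical force, but nearer two for sideways pressure position. A stability estimate fitted over one fixed window can therefore include one signal's plateau while cutting short the other's rise. Any setting imposed on things with different working ranges can build itself into the comparison.

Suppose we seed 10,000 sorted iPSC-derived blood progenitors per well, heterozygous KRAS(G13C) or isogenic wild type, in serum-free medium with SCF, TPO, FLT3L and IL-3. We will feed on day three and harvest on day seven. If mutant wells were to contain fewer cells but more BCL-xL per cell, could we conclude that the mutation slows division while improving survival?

Our cocktail, like the fitting window, is one choice applied to two things that respond differently. A window can be refitted afterwards, however, whereas we need additional cultures.

The conclusion would not follow. These mutants can yield less than wild type when IL-3 is present, yet cycle and survive better in SCF plus FLT3L, so we could mistake a response to our medium for a fixed property of the allele. Nor does BCL-xL establish better survival, because it is measured in the cells that lasted. Mutants in rich medium actually tend to die more. Experience elsewhere is mixed, so verify the reversal for each pair of lines:

1. Split equal numbers of lineage-negative CD34+CD43+ cells among SCF plus FLT3L, the same with IL-3, and the complete cocktail.
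2. Calculate yield as viable events × beads added / bead events.
3. Assay EdU and death separately, keeping dying cells in the Annexin V/7-AAD analysis.
4. Repeat with independent differentiations, and report a mutant-to-wild-type ratio for each medium.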